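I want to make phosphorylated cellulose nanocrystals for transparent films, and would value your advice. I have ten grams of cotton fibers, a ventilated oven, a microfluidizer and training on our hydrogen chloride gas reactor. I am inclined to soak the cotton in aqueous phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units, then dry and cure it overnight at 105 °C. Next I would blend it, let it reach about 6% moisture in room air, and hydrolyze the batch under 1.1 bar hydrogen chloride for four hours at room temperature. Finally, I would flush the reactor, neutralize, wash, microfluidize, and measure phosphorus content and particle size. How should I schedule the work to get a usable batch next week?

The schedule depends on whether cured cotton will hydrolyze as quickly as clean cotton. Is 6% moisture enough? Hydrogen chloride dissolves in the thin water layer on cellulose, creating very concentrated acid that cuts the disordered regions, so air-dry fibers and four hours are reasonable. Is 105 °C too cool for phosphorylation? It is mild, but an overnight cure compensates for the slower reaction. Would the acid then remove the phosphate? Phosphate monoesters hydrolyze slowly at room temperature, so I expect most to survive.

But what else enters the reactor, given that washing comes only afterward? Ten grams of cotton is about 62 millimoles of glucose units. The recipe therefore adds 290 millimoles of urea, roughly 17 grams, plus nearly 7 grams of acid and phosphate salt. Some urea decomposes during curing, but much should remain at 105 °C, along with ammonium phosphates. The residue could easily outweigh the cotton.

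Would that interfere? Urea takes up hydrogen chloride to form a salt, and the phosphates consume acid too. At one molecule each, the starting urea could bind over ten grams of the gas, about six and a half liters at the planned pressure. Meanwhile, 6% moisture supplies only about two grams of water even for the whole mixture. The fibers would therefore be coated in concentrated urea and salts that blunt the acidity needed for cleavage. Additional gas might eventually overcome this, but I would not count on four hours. So the urea should be gone before the gas arrives, and a dry appearance will not show that it has.

The arithmetic points only to acid consumption. Limited experimental evidence suggests something worse that I could not have calculated, which is that undercured, unwashed fibers blacken almost instantly and irreversibly in hydrogen chloride. Urea or its breakdown products are the suspected cause. At 105 °C they typically take two to three days to disappear. Since urea makes up about half of the 34 grams of starting solids, weighing can track its removal.

I would therefore soak the cotton on Friday and cure it with ventilation for about 72 hours. On Monday, confirm by repeated weighing that the mass has nearly leveled off, a little above 17 grams, then blend and let it take up moisture. On Tuesday, gas a small portion first, curing the rest longer if it blackens. Otherwise hydrolyze, flush and neutralize that day, wash on Wednesday, microfluidize on Thursday and measure on Friday. I am fairly confident this will give a usable batch.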